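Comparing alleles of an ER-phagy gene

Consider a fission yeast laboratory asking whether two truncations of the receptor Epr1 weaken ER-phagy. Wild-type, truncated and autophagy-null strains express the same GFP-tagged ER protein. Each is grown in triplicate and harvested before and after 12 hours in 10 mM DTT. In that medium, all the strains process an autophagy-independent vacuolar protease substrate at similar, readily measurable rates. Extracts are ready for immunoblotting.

The customary measure is the fraction of reporter converted to free GFP. Its weakness is that conversion requires proteolysis as well as transport to the vacuole. When DTT is compared with nitrogen starvation, DTT can suppress proteolysis on just one side of the comparison and may invert the apparent order. Such a question calls for microscopy of cargo capture or delivery.

In the present example, every strain receives the same treatment, and their vacuoles digest a control substrate equally well under it. Any effect of DTT on cleavage is shared, so differences in free GFP can be attributed to the amount of reporter arriving. The blot is therefore appropriate, and the procedure is as follows.

1. Load similar amounts of extract, placing all genotypes from a replicate on one gel.
2. Probe for GFP and record an exposure in which both bands lie within the detector's linear range.
3. Subtract local background from the free and full-length bands.
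4. Calculate the processed fraction as free GFP / (free GFP + full-length protein).
5. Subtract the pretreatment fraction from the treated fraction for each culture.
6. Confirm that the wild type shows a clear increase and that the autophagy-null strain shows little or none.
7. Compare each truncation with the wild type, treating independent cultures as replicates and reporting the difference with a confidence interval.

An allele that resembles the null has lost most of its activity in this assay, while an intermediate value indicates partial function. An allele that matches the wild type has no detectable defect at this dose and time. These are relative comparisons, since the processed fraction need not equal the absolute fraction of ER delivered, and a relative comparison is all that the question requires.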